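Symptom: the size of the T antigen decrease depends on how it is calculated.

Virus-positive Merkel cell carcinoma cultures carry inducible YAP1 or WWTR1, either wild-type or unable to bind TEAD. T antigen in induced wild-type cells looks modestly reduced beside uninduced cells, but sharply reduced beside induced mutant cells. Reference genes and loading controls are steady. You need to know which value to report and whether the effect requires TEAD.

Likely cause: the mutant is raising T antigen. YAP1 S94A and WWTR1 F52A can both do this, for unknown reasons, and a raised baseline magnifies the apparent decrease. Wild-type alone typically cuts the transcript by about half.

Remedy:

1. Repeat the experiment with a neutral control, GFP induced from the same vector. Keep uninduced cultures of every line, and let pilot variance decide replication, since a halving can miss significance.

2. Take RNA near day 3, while cells remain healthy. Measure protein, viability and EdU uptake near day 6. Use enzymatic dissociation, because wild-type cultures form tight aggregates.

3. Make sure that wild-type alone turns on CCN1. A mutant can leave CCN1 and growth untouched while still altering T antigen.

4. With L = log2(induced/uninduced), report W = L(wild-type) − L(GFP) as the wild-type effect and M = L(mutant) − L(GFP) beside it. Use two-sided tests so that an increase is detectable.

5. Inspect the signs. If W is negative and M is positive, the mutant's activity explains the discrepancy and TEAD dependence is supported. M near zero also supports dependence. If both shift alike, consider overexpression stress or a mechanism without TEAD.

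6. Redo any RNA-Seq contrasts against GFP, for example at twofold and adjusted P ≤ 0.05. Exclude a wild-type hit only when the mutant shares its direction.

7. If you attribute arrest to large T loss, express large T constitutively, include an RB1-binding-defective control, and verify sustained levels by western blot. With YAP1, growth should recover partly, and only with intact RB1 binding. Aggregates will remain.

Limits: TEAD dependence does not prove direct repression. Evidence for the mutant-driven increase comes from very few lines, so confirm it in both RNA and protein. The pattern is untested in virus-negative tumors and may differ where YAP1 is already expressed.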